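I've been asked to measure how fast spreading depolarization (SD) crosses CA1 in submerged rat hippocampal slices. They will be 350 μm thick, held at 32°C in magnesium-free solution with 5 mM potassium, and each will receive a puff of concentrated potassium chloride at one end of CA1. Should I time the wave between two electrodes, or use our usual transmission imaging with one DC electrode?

Both methods assume that this preparation will deliver the event, and an assumption carried between species or chambers can fail badly. Left to themselves in this solution, submerged rat slices mostly produce seizure-like events and almost no SD, whereas mouse slices produce SD about 80% of the time with two-sided flow and 20% without.

But that difference concerns tissue having to start the wave itself. Mine won't have to. The puff starts it, and focal potassium is an established way to get SD in rat slices, so the spontaneous rates don't apply.

I'll keep the rats and the chamber, and choose on measurement alone. Two electrodes overestimate speed if the front crosses their line obliquely, while images show its direction. I'll use our usual imaging, start acquisition before the puff, and track the front, with the electrode recording the DC shift.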